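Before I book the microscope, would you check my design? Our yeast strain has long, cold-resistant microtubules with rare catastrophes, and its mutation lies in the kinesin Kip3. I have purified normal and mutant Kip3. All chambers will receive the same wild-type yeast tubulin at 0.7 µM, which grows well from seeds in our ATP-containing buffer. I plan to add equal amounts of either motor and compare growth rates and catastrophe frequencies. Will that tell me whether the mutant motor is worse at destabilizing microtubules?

Yes, your matched comparison suits the question. Stable cellular microtubules raise a loading concern when the tubulin itself carries an assembly-favoring mutation. Such tubulin may polymerize away from seeds at normal concentrations, so it needs a downward dilution series, with a wild-type blend held in reserve. Your mutation is in the motor, and every chamber contains ordinary tubulin at a concentration you know works. Keep it at 0.7 µM.

Prepare chambers with no motor, normal Kip3 and mutant Kip3, matching ATP, temperature and the amount of motor storage buffer. Use a few motor concentrations, identical for both versions, that leave extensions long enough to track.

Measure growth rates from kymographs. Calculate catastrophe frequency by dividing the number of catastrophes by the total time spent growing, including time from microtubules that never switch. Repeat on separate days and estimate uncertainty across those days.

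If normal Kip3 raises catastrophe frequency above the motor-free level and the mutant consistently raises it less, the mutant is the weaker destabilizer under your conditions.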